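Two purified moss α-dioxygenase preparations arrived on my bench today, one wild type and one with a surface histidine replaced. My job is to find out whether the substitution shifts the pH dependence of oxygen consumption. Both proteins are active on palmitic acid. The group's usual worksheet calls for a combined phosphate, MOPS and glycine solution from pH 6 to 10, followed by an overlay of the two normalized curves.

I could mistake altered buffer sensitivity for a pH shift. Phosphate and MOPS can inhibit α-dioxygenases, possibly unevenly across pH, so normalizing will not protect me. Instead, I will assay both proteins in single buffers at 0.1 M, choosing acetate at pH 6, Tris–HCl from 7 to 9, and glycine–NaOH from 9 to 10. Since evidence across species is thin, I will compare Tris with the worksheet solution at pH 7 and with glycine at 9. Any difference for one protein at identical pH counts as a buffer effect.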